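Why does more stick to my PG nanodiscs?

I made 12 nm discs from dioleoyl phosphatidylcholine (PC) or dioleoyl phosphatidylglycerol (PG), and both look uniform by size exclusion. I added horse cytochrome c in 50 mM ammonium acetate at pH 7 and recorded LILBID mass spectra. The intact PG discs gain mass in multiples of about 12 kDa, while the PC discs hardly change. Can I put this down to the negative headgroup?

Best answer: The usual explanation is charge attraction, and its flaw shows when you count lipids left on scaffold proteins from shattered discs. There, dioleoyl PG and PC are retained about equally, possibly because the scaffold mostly touches tails.

Your discs remain whole, however, and the 12 kDa increments are cytochrome c molecules. This positively charged protein binds the exposed headgroups in solution, so scaffold retention does not enter into it. Go ahead and report preferential binding to the anionic surface, comparing the discs at matched concentrations and laser energy.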